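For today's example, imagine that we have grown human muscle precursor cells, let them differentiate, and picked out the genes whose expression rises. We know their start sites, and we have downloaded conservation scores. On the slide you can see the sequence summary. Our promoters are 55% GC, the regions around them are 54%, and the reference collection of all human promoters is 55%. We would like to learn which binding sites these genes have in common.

The standard approach is to train a background on the DNA around our genes and search for whatever stands out. Its weakness appears when that DNA is strongly biased. In an AT-rich family, real AT-rich sites look expected and can go unreported, so you would add a search against genome-wide promoters and combine the lists.

But look at the slide again. Our sequences have practically the same composition as human promoters in general. There is no unusual bias for the local model to absorb, and we can use it in the ordinary way.

We begin by removing recent gene duplicates. We train the model on a few kilobases around the start sites, and we give MEME the first 200 upstream bases. Then we try 500, remembering that extra sequence can dilute a signal. A word-counting program such as Weeder provides a second opinion. If one motif dominates, we mask it and search again, masking the same length in our controls.

Next, we scan with our candidates and with known matrices. We loosen a threshold only when the peak near the start site grows without many more distant matches.

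Then we ask three questions, correcting for how many motifs we examine. Are the sites concentrated near the start? We count k there and m in an equally long window just upstream, and apply a one-sided binomial test with k plus m trials and probability one half. Are there more than composition predicts? We make ten thousand dinucleotide-preserving shuffles, divide our count by their mean, and take the fraction that equal or exceed it as p. Are they conserved? We compare their scores with those of other promoter bases by a one-sided rank-sum test.

Motifs with three positive answers go first. Plot the others before dropping them, because broad windows can miss sharp peaks, and make sure familiar muscle motifs appear before you believe a negative result.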